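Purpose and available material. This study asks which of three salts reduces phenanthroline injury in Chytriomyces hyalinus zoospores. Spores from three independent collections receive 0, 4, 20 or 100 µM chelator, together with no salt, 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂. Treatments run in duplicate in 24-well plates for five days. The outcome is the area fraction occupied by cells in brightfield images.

Measurements. Every well will be imaged twice, because a salt that maintains viability without permitting growth would look ineffective during treatment. Following the first images on day 5, all wells, including those without growth, will be switched identically to 1 mL of medium free of chelator and supplements. Spore retention will be verified. The second images will follow on day 9 and be inspected to distinguish sporangia from precipitate.

Comparison. For each salt, dose and day, the estimate is area fraction with salt and chelator minus area fraction with chelator alone. A beta mixed model will include metal, chelator, time and all interactions, with wells nested in collections as random effects. Tests will be Holm corrected.

Interpretation. Benefit on day 5 indicates growth despite exposure, while benefit first seen on day 9 indicates retained ability to resume development. Matching regrowth will prompt a higher dose, and failure of both groups will prompt a milder exposure. Support for delayed protection is narrow, and any effect may be partial. Rescue will not be taken as proof of a metalloprotease target.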